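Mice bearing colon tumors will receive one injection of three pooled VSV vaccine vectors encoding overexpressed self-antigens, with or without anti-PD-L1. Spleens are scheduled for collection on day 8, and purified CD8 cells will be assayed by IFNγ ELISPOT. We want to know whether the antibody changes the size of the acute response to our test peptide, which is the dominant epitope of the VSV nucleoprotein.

Keep the day 8 harvest and compare the groups directly. A deciding harvest near day 30 is needed when judging whether a VSV-encoded tumor self-antigen is immunogenic, because such responses can take weeks to appear, especially when pooling reduces the dose. Here the test peptide belongs to the virus. The response to it normally peaks around days 7 to 10, and all three vectors express nucleoprotein, so pooling does not dilute it. A late harvest would measure what remains after contraction.

1. Randomize mice to vector plus anti-PD-L1 or vector plus isotype antibody, balancing tumor size. Give both arms the same total vector dose. Include antibody-only and untreated groups to establish background.
2. Harvest all groups on day 8, processing them in mixed order. Record any earlier deaths or removals by group.
3. Purify and count viable CD8 cells. Plate triplicates with nucleoprotein peptide, an irrelevant peptide, and no peptide, using equal numbers of presenting cells. Add a mitogen control to confirm that the cells can respond.
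4. Use several cell densities, because antiviral responses can saturate wells. Exclude confluent wells under a rule fixed before the plates are read, and count spots blind to treatment.
5. For each mouse, average the replicates and calculate net spots per million as (peptide spots − unstimulated spots) × 10^6 / CD8 cells plated. Multiply by the millions of CD8 cells in that spleen to estimate total responders.
6. Confirm that vaccinated mice exceed the unvaccinated groups. Then report the difference between the two vaccinated arms with a 95% confidence interval, treating each mouse as one observation.

The conclusion will describe the effect of anti-PD-L1 on the acute antiviral response. No later cohort is required to answer that question.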